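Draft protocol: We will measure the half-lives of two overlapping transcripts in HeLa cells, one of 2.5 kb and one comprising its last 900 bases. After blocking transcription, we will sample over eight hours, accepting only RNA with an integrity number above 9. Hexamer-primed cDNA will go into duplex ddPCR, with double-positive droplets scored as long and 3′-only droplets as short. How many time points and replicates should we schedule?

Comments: Degradation during extraction would be most readers' concern, but your integrity threshold deals with it. The schedule depends more on the fact that a molecule's identity rests on two distant parts staying together through a conversion. If the conversion separates them, members of one class are booked to another, and replication merely makes the error more precise.

Here, hexamers can turn one long RNA into separate 5′ and 3′ cDNAs. The long count falls and the short count rises, so the short form's decay curve becomes a mixture of both. Two different half-lives could then look alike.

One-step RT-ddPCR can also make intact RNA look partial, and for unexplained reasons neither workflow performs the same in every lab. Settle the conversion before fixing the calendar:

1. Replace the hexamers with one gene-specific primer just downstream of the 3′ amplicon. Copy about 500 ng of DNase-treated RNA in a tube with SuperScript IV, which can keep regions linked across nearly 3 kb.
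2. Dilute the cDNA so that under 20% of droplets contain any target.
3. Put a full-length synthetic RNA through the procedure, and compare its Poisson-corrected intact fraction with electrophoresis.
4. Knock down the long form. Short-form counts should hold steady if few of them are truncated copies.
5. Once these checks pass, run a pilot time course with the single primer, and use its decay rates and scatter to choose time points and replicates.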